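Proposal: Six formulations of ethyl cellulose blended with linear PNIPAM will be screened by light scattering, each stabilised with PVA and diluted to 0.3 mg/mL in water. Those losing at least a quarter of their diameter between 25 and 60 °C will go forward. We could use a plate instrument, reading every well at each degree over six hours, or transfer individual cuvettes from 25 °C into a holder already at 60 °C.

Review: These options look like a choice about throughput, but they also drive a phase change at very different speeds. Where nothing ties the components permanently together, speed can decide which structure forms and survives. One plausible account is that an abrupt change produces many small domains before any can grow large.

The plate would warm at about 0.1 °C/min. At that pace, PLGA blends of uncrosslinked PNIPAM can show under 10% reduction although a jump gives about 50%, and waiting is unlikely to reconcile the two. Ethyl cellulose may behave differently, but if it doesn't, all six candidates could be discarded needlessly.

I recommend the cuvettes, so that slow heating cannot mask the reduction. Verify with a probe in a water-filled cuvette that the liquid warms at 10 °C/min or more, particularly through 32–35 °C. Use equal volumes, and read about 30 seconds after reaching 60 °C. Determine transition temperatures in separate stepped runs, whose final diameters will also reveal whether rate matters in this blend. Select formulations on the jump results, and state the measured heating rate as part of the selection criterion.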